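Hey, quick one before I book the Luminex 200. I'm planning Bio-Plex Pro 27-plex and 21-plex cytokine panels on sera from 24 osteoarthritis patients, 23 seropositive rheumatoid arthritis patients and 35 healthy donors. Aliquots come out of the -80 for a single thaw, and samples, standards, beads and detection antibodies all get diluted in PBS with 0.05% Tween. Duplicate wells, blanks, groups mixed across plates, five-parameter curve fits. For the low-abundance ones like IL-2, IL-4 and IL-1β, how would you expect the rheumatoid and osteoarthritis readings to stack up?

Each bead reports how much detection antibody ends up attached to its capture antibody, whether or not a cytokine forms the link. Rheumatoid factor binds IgG Fc, including that of animal antibodies, so it can bridge the pair directly. Most of your seropositive sera will contain it, and PBS-Tween has no blocking immunoglobulin to absorb it.

I'd therefore expect the rheumatoid group to read higher than the osteoarthritis group, possibly by a lot, even if the true concentrations are alike. IL-2, IL-4 and IL-1β normally sit near the detection limit, so a little bridging can dominate. Osteoarthritis readings should mostly stay low, near the healthy ones. Real increases may exist, but duplicates, blanks and mixed plates won't separate them from this interference.

Before booking, switch to the kit diluents and add a heterophilic blocker such as HeteroBlock, treating all groups alike. Pilot a few sera with high rheumatoid factor, with and without blocker, checking dilution linearity and spike recovery. A mismatched capture and detection pair will show whether any bridging remains.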